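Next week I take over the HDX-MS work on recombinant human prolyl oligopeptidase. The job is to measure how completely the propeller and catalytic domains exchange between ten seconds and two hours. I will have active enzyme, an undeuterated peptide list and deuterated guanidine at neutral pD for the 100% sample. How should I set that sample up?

This enzyme loses some proline- and alanine-containing peptides in 6 M guanidine, so a single tube could leave them uncorrectable. The loss has only been noted briefly, and I can't predict its size.

I'll make one tube with KYP-2047 and one with just its solvent, then compare both with my undeuterated list to see how much inhibition recovers. The catalytic serine peptide goes undetected during labeling with a covalent inhibitor, and might here too. I'll therefore use the inhibited tube for whatever it restores, and the solvent tube for everything surviving there, especially that serine peptide.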